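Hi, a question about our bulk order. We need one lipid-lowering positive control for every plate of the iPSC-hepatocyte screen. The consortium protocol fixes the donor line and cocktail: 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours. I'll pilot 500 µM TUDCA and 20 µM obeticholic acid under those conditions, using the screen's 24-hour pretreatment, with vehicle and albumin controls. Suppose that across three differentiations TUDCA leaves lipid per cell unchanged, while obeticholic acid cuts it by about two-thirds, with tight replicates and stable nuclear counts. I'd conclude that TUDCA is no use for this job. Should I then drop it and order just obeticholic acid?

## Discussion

A plate control has to lower the readout reliably under the screen's exact conditions, so the first issue is whether the obeticholic acid result could be misleading. Cell loss can mimic lipid lowering, particularly with palmitate and thapsigargin, but lipid is measured per cell and nuclear counts are stable. Solvent and carrier effects are covered by the vehicle and albumin controls. An unusually responsive batch is also unlikely after three differentiations with tight replicates.

At 20 µM, obeticholic acid might act partly through routes other than FXR. That would matter for a mechanistic claim, but it matters little for a compound whose purpose is to show that each plate can register a fall in lipid. A reproducible reduction of about two-thirds should give a useful assay window.

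TUDCA, meanwhile, could be biologically active and still score nothing. It might ease some ER stress without changing stored lipid, be overwhelmed by sustained calcium pump inhibition, or work better with another donor or schedule. Those possibilities limit any general statement about TUDCA, but none rescues it for this purpose. The donor and cocktail are fixed, and the pilot uses the actual pretreatment. The response to obeticholic acid also shows that the assay can detect lipid lowering. Even a faulty TUDCA stock would not change the purchase, since only one working control is needed.

Given those results, yes, drop TUDCA and order just obeticholic acid. It is very likely to serve well, because the pilot reproduces the conditions in which it will be used.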